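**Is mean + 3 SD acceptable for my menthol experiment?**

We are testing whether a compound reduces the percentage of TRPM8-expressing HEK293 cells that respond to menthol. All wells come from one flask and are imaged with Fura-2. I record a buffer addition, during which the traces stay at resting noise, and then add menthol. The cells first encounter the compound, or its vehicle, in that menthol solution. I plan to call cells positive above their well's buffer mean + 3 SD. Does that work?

**Best answer:** Your compound arrives after the buffer recording has finished, so it cannot have altered the data that set your threshold. Your plan is fine.

The time to worry is when cells have been incubated beforehand with something that makes them react to being pipetted on. Real calcium transients then turn up in the negative control and drive the cutoff so high that agonist responses get missed. People in that position should limit the cutoff to a fixed noise boundary and list buffer responders on their own. Your cells are all untreated at the buffer step, and their traces are quiet, so you have nothing of that kind to correct.

For both additions, subtract the immediately preceding baseline from each cell's smoothed peak ratio. Work out the buffer mean + 3 SD within each well, count the cells whose menthol change is larger, and divide by the number of cells analyzed. Compare compound with vehicle over independent experiments, since cells sharing a well are not independent replicates.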